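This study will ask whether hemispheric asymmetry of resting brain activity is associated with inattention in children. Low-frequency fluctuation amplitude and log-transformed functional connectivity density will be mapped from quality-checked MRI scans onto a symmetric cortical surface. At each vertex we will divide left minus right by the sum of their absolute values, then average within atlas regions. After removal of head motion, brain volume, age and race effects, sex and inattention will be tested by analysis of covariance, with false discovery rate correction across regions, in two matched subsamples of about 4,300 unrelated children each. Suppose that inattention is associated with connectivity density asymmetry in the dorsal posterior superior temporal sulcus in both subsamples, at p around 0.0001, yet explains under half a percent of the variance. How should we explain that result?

We will interpret this result as a real, reproducible and very small association between inattention and connectivity density asymmetry in the dorsal posterior superior temporal sulcus.

The low p-value and the small share of variance are consistent. With about 4,300 children, p near 0.0001 corresponds to a correlation of roughly 0.06, or about 0.35% of the variance. Chance is a very poor explanation for reaching that level in the same region twice, provided the direction agrees. Small effects are also expected when a noisy regional measure is related to a behaviour with many causes.

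Because the index is a bounded ratio, we considered whether non-normality could make these p-values misleading. That would require a small sample or a few extreme observations dominating the fit. Here the index cannot go beyond minus one or one, averaging across vertices tempers extreme values, and thousands of independent children make the regression estimates very nearly normal even if individual scores are not. The parametric tests can therefore be taken at face value.

We will report the direction, effect size and confidence interval in each subsample, describing a slight average shift in hemispheric balance after adjustment for the listed covariates. The distributions for more and less attentive children will overlap almost entirely, so the measure will have no diagnostic use on its own, and the association will not establish which influences which.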